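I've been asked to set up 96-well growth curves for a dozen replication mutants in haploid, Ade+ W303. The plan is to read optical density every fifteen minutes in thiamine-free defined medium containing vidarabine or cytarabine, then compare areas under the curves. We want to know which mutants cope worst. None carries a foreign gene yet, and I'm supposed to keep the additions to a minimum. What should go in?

My first thought is a transporter plus kinases, as in thymidine-labelling strains. But W303 in this medium lets in enough of both drugs by itself. The shortfall is in phosphorylation, and human adenosine kinase (ADK) with human deoxycytidine kinase (DCK) is enough to make it sensitive. Nobody needs hENT1 for that, so I'll integrate just the two kinases, on one construct at LEU2.

Next I need doses. The 10 μM that exposes a Pol δ proofreading defect belongs to strains with hENT1 and thymidine kinase as well, so I'll calibrate in my own wells. The first plate gets transgene-free cells, the ADK plus DCK parent and a Pol δ proofreading mutant made from it. Each gets DMSO and a series from about 10 to 400 μM of each drug. I'll divide every area by that strain's DMSO area.

A strain making extra kinase could pass for a replication mutant, so I'll blot for both proteins across the set.

For the full run, I'll take the dose of each drug that flattens the proofreading mutant's curve while leaving the parent's intact, plus a higher one to catch mild defects.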